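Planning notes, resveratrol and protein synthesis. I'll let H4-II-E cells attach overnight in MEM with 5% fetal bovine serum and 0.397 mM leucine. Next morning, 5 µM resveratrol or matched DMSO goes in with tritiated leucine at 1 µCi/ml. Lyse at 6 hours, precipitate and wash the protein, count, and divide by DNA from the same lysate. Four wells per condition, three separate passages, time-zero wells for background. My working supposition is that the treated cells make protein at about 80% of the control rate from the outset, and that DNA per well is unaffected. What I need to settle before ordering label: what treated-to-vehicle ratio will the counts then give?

Let's write out what each well gives us: synthesis rate, times leucine specific activity, times six hours, times the fraction of labelled protein retained and counted, divided by DNA. We get the synthesis ratio only if the other terms match between treated and vehicle wells.

Specific activity is the first to examine. Both groups receive the same label in the same medium, and each millilitre holds about 400 nmol of leucine, against a rough consumption of a few to a few tens of nanomoles. Neither group will run short, and incorporation removes labelled and unlabelled leucine together. Inside the cell, protein breakdown dilutes the label somewhat, but rapid exchange with the medium limits this. If recycling supplied roughly a fifth of the precursor and resveratrol changed that share by a quarter, our ratio would move only to about 0.75 or 0.85. We have no particular reason to expect even that much.

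Next we consider label that is incorporated and then lost. Some new protein will be degraded or secreted over six hours, especially in liver-derived cells. The same fractional loss in both groups cancels, even though the treated cells make less. If roughly 20% is lost in controls, erasing the difference would require that loss to vanish with resveratrol, which is implausible.

Finally, we compare like with like at the counter. Washing removes free label and resveratrol, the pellets contain almost the same mass of mostly pre-existing protein, and tritium quenching should therefore match. Time-zero wells account for adsorbed label, and DNA is unchanged by our supposition.

If the 80% rate holds through the six hours, we should get a background-subtracted treated-to-vehicle ratio of about 0.80 in counts per unit DNA. Because drug and label go in together and the effect is immediate, there is no uninhibited period to dilute it. We can order the label and run the plan as written.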